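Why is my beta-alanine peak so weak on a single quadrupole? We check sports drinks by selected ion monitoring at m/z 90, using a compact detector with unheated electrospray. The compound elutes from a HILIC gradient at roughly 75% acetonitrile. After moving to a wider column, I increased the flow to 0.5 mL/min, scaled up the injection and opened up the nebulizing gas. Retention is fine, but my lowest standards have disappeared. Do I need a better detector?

Run a full scan through your column and compare m/z 90 with 131, the acetonitrile adduct. Faster flow and stronger nebulization can send almost all of an amine's signal into that form. This happens in the unheated source, whichever analyzer follows it.

Try strong drying, but declustering may not restore 90. If 131 remains dominant, monitor it against a labeled standard's adduct. Otherwise, keep 90 and reduce both flows. Evidence across compounds and sources is thin, and you lack MS/MS selectivity, so check blank drinks for interference and validate with low-level spikes.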